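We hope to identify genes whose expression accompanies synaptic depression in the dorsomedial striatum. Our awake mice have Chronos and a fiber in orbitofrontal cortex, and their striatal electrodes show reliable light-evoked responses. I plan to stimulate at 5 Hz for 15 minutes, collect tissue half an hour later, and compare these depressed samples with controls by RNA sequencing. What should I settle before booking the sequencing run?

The natural first step is choosing replicate numbers, but your samples may contain no depression. Slice protocols transfer unevenly to awake mice. In this pathway, 5 Hz and theta-burst tend to leave responses unchanged, whereas five minutes at 60 Hz depresses them strongly.

Evidence is sparse and varies between labs, so pilot 5 Hz, 60 Hz and test pulses alone. Record for 30 minutes before and afterward, calculate each mouse's percentage change, and subtract the control mean. Book the run only once depression is confirmed, remembering that stimulation itself also alters gene expression.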